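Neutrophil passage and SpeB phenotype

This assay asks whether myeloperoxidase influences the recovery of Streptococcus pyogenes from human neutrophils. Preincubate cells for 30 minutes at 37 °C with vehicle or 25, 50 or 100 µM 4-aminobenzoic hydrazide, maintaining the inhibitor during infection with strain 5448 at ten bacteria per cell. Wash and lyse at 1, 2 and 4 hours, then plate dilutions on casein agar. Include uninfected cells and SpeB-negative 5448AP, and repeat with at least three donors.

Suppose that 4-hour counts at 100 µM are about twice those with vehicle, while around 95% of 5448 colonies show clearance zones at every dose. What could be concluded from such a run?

Let's start with what plate counting relies on: each colony should represent a comparable unit, as it does for well-dispersed single cells. Streptococci grow in chains, so we are counting chains or their fragments. To manufacture our result, the inhibitor would have to halve the average chain length at plating. We have the same strain, lysis and mixing in every arm, and no evident reason for such a change, so this error should largely cancel.

Next, we are borrowing an inhibitor characterised on a haem peroxidase and assuming that it leaves the bacteria alone. Could it raise counts directly? It would have to supply a whole extra doubling in four hours. S. pyogenes makes no haem and lacks catalase, so the obvious off-target enzymes are absent, and nonspecific toxicity would lower counts. A bacteria-only incubation at 100 µM would check this cheaply, but growth stimulation is an unlikely explanation.

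Finally, casein plates work well for stable protease phenotypes, such as that of our 5448AP control. We read the halo after many generations away from the neutrophil, so it tells us what a survivor's descendants can make. That suits a question about selection of SpeB-negative variants, although brief suppression inside the phagosome could disappear before we score it. The twofold gain also cannot come from the negative minority, since that would move its share from about 5% to over 50%.

We can therefore conclude that inhibition roughly doubles recovery of viable, cell-associated 5448 at four hours, supporting a contribution of myeloperoxidase to controlling these bacteria. A graded response at 25 and 50 µM and similar one-hour counts would strengthen the case for reduced killing. Survivors remain overwhelmingly able to produce SpeB, with no detectable effect of the inhibitor on that proportion.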